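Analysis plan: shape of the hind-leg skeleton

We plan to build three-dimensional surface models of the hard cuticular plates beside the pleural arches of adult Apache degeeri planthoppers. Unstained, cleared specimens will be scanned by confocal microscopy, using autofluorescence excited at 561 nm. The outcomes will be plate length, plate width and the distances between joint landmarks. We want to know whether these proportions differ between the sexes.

Unstained imaging meets the needs of this study. A stain is called for when resilin must be distinguished from cuticle in confocal stacks of the arch, because cuticle fluoresces blue at 405 nm and can be misread as resilin. All our outcomes describe the shape of hard plates, and none requires resilin to be identified or measured. We will therefore omit Acridine Orange and keep 561 nm excitation, which is less affected by pigment and thickness when cuticle alone is imaged.

1. We will dissect out the plates with their joints intact and record the sex of each animal under a code.
2. Muscle will be removed with hyaluronidase/trypsin at 0.5 mg/ml for five hours at 37°C.
3. Specimens will be rinsed, dehydrated in ethanol and mounted in methyl salicylate. Spacers will keep the coverslip from bending the plates.
4. We will excite at 561 nm and collect the emission at longer wavelengths, setting the gain below saturation. Every stack will span the full depth of the plates, using the same objective and calibrated voxel dimensions.
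5. Cuticle will be segmented from the background by one thresholding rule. We will compare each mask with the raw sections before generating a surface.
6. An observer who does not know the sex will place a fixed set of landmarks on each model, then repeat the placement on another day to estimate measurement error.
7. Lengths, widths and joint spacings will be calculated from the landmark coordinates. Widths and spacings will be divided by plate length to express them as proportions.

Each animal will contribute one value per outcome. We will report the differences between the sexes with confidence intervals, taking all measurements from the unstained 561 nm reconstructions.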